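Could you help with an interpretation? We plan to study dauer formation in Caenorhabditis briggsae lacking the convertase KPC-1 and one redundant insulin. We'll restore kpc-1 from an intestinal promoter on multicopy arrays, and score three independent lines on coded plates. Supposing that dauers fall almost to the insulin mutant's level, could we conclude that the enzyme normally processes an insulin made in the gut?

A quirk of one array would be most people's concern, but agreement among three independent lines would cover that.

My hesitation is that you'd be locating a reaction from the place where a potentially mobile catalyst is made. Proteins routed for export may act beyond their source, perhaps especially when overproduced. Gut-made KPC-1 might therefore process precursors from neurons, and you would go hunting for an intestinal insulin that has nothing to do with the phenotype.

In C. elegans, convertases can sometimes rescue from tissues with no detectable substrate, possibly through secretion, and intestine can equal or beat neurons at preventing dauers. Support is limited, and other labs, studying other phenotypes, find rescue confined to certain neurons. Nobody knows why. In your species this is a suspicion to test, and your result would show only that intestinal overexpression is sufficient.

Map the enzyme and candidate insulins with separate reporters that keep their genomic context. Add rescue lines for neurons and for a tissue that lacks the enzyme, comparing each with non-transgenic siblings. Rescue from the latter would point to action at a distance. Then remove endogenous kpc-1 from intestine and neurons separately in the insulin mutant, and repeat the rescue at single copy. Claim a normal intestinal requirement only if removal there raises dauer formation.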